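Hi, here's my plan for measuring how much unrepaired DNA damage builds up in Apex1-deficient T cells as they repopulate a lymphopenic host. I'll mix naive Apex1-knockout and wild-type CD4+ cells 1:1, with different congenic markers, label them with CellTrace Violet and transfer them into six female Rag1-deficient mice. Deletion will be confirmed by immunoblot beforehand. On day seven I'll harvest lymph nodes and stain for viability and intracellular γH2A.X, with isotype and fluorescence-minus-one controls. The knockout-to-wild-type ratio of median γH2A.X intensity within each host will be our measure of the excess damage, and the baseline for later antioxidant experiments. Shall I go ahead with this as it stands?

The design handles several ordinary problems well. Co-transfer gives both genotypes the same host and staining tube, congenic markers separate them, and the immunoblot establishes loss of the protein. Six paired comparisons are reasonable for a substantial effect. The remaining question is whether the γH2A.X ratio tracks the amount of unrepaired damage.

APE1 cuts the backbone at abasic sites during base excision repair. Without it, the expected lesion is an uncut abasic site, whereas γH2A.X reports kinase signalling at double-strand breaks and stressed replication forks. Abasic sites can generate that signal, but largely when a fork meets them or they are converted to breaks. A knockout cell could therefore carry many lesions and show little staining, especially if it is not replicating.

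Replication is also likely to differ between the populations. In a Rag1-deficient host, some naive CD4+ cells divide slowly while others proliferate fast enough to lose CellTrace Violet within a week. Normal S phase raises γH2A.X, so if knockout cells arrest or die while wild-type cells expand, the medians compare different cell states. The ratio could sit near or below one despite a real excess of lesions, though some labs find lower γH2A.X without APE1 and others do not. Isotype and fluorescence-minus-one controls cannot correct this, because the staining is specific. Gating on CellTrace Violet helps, but it records past divisions and cannot make the antibody detect silent lesions. The ambiguity would carry into the antioxidant experiments, where a change in proliferation could pass for a change in damage.

As it stands, the plan carries a serious risk of misestimating the damage, probably downwards, and should not set the baseline. Keep the co-transfer, but make the primary measure an abasic-site assay, such as aldehyde-reactive probe labelling of DNA from sorted cells of each genotype, pooling hosts if yields require it. Compare cells matched for division history, and retain γH2A.X as a secondary readout of damage signalling in the surviving cells.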